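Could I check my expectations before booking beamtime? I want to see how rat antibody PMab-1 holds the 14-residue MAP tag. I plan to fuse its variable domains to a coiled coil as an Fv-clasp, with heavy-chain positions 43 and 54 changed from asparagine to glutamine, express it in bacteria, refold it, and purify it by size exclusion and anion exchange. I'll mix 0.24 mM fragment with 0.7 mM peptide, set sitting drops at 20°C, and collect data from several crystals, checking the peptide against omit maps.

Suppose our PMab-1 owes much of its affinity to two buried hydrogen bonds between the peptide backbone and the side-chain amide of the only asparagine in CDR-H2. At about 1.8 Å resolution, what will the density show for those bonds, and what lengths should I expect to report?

The construct must retain the atoms whose contacts are to be measured. Heavy-chain position 43 lies in framework 2, away from the usual binding surface, so its substitution is probably harmless. Position 54, however, lies within CDR-H2 under standard numbering. If that loop contains only one asparagine, N54Q replaces the very residue that makes the two hydrogen bonds.

Glutamine retains the amide but adds a methylene group, changing its reach and orientation. A buried site is unlikely to accommodate this while preserving both bonds, so affinity will probably fall substantially. The roughly 0.46 mM excess of peptide could still fill the site even with a dissociation constant of tens of micromolar. A convincing peptide omit map would therefore not establish native binding.

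The density will not show the two asparagine bonds, and there will be no native lengths to report. If the complex crystallises, it will show Gln54, probably displaced or making different contacts, with the nearby peptide possibly shifted or disordered. Before booking beamtime, check the numbering against the sequence, restore Asn54 and compare affinity with the parent antibody. Bacterial expression makes removal of any N-glycosylation site unnecessary. The restored fragment should show donor-to-acceptor distances of roughly 2.8 to 3.1 Å.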